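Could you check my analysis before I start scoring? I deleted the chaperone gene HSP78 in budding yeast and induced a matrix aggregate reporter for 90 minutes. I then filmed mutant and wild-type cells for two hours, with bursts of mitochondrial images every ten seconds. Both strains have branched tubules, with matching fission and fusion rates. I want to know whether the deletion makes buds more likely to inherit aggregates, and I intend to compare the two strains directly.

Your direct comparison is appropriate. A single knockout becomes misleading in this assay when it reshapes mitochondria in a way that traps aggregates. That happens in dnm1Δ, where unopposed fusion makes nets, and it is why fission is tested in tubular dnm1Δ fzo1Δ cells. Your mutant has ordinary tubules and normal remodeling rates, so you need no extra deletions.

1. Score roughly 150–300 dividing cells per strain, drawn from independent cultures, with the genotypes hidden from the scorer.
2. Divide the number of buds receiving any aggregate by the total scored, and report the difference between strains with its uncertainty.
3. Repeat the comparison among mothers with the same initial number of aggregates. Losing a chaperone may simply leave more bodies to inherit.
4. Use the movies to follow aggregate counts and mean distance from their centroid, which will show whether clustering changes too.

If a difference remains at matched counts, you can report that the deletion affects retention beyond its effect on starting aggregate number.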